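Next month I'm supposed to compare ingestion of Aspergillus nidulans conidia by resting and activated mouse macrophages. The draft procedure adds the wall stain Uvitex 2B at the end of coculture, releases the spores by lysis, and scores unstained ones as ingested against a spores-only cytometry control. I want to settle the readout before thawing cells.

I should check that readout against confocal z-stacks first. On BEAS-2B epithelium in serum, most A. fumigatus conidia score calcofluor-negative without being inside, so spores-only gates overcount. Whether my dye, fungus and cells share that fault is uncertain.

I'll stop parallel cocultures early, prelabeling only the imaging spores, then fix the imaging wells, label host membranes and score enclosure in three dimensions. An unstained fraction far above the internal share of cell-associated spores means overcounting. I'll keep flow if external spores stain reliably and the methods agree, and otherwise I'll score by position.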